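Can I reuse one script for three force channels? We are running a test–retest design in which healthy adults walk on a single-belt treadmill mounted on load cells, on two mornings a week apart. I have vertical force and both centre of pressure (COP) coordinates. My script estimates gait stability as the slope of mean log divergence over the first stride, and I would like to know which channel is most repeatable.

Change the window first, because one stride covers different parts of these curves. The rapid rise lasts roughly 0.5–0.75 stride for vertical force, 1.5–2 strides for mediolateral COP and longer for anteroposterior COP. Waveform period won't predict this.

Plot each curve y(t) until it flattens, since these approximate timings may differ on your treadmill. Calculate R = max(y) − y(0), then fit between the first crossings of y(0) + 0.1R and y(0) + 0.9R, provided the rapid rise supplies most of that height. Better repeatability is unproven, so assess your one-stride slopes too.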